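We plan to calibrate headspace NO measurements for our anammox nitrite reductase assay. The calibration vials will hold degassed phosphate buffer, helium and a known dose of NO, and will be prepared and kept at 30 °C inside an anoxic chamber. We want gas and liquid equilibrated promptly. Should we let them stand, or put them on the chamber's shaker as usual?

Losing NO to oxygen is the obvious concern, but your degassed buffer and anoxic chamber cover that.

The other question is whether mixing, chosen to hasten transfer, could disturb something else in the vial. It can in the assay itself, where Kuenenia extracts have shown lower activity when shaken, for reasons still unknown. Whatever the explanation, that is a loss of enzymatic turnover, and your standards contain no extract. Their NO is supplied by dosing, so there is no rate to depress.

Use the shaker. It shortens the approach to equilibrium without changing the partition set by Henry's law. Equilibrate at 30 °C and sample the headspace in your normal way.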